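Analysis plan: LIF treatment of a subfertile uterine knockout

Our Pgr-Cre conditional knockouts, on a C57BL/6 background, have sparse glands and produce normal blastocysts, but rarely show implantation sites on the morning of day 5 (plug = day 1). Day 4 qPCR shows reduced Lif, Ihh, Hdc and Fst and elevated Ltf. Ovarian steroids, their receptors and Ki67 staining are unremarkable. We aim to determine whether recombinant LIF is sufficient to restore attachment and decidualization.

This profile arises when a uterus both lacks glandular LIF and responds weakly to progesterone, which can happen with normal hormones, receptors and proliferation. Priming may then finish late. Replacing LIF only on the customary day 4 could therefore wrongly suggest that rescue is impossible, so we will dose according to the state of the mutant uterus.

Timing. Before using protein, we will compare Ihh, Hdc, Fst and Ltf in day 4 and day 5 mutants with day 4 controls. Rising progesterone targets and falling Ltf will indicate a shifted window, and the closest match will set the injection day. We provisionally expect day 5, but that expectation rests on one other line. If the targets never recover, we will not expect postponement to help.

Attachment. Mutants will receive 50 µg LIF or vehicle intraperitoneally at 09:00 on day 5. Both groups will receive intravenous blue dye and be collected on day 6, so that unaided late implantation is not credited to LIF. We will compare sites per female and confirm attachment by COX2 staining around embryos. Protein permitting, a day 4 injection group will test the shift directly.

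Decidualization. Rescued mutants on day 7 will be compared with controls on day 6 to equalize time since attachment. We will measure Bmp2 and Wnt4 and look for vessels in the normally avascular primary decidual zone, because normal site counts can conceal defective decidua.

Extended priming. If decidua are defective, we will induce diapause in both genotypes by ovariectomy on the morning of day 4, followed by 2 mg progesterone subcutaneously each day from day 5 until collection. On day 9, females will receive 25 ng estradiol subcutaneously plus 50 µg LIF. We will score attachment on day 10 and decidualization on days 11 and 13.

Interpretation. Recovery to control levels will support insufficient priming as the cause of the decidual defect. It will not establish that these females can carry to term.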